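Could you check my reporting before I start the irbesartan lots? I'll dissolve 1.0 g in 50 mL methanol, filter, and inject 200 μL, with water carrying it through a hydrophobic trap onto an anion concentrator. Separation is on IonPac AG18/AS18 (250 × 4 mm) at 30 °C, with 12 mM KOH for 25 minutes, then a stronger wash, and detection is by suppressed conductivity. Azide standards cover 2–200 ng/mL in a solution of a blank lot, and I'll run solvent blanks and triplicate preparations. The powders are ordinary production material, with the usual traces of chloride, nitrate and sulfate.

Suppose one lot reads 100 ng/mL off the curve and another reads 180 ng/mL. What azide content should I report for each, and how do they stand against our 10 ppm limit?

Report 5.0 ppm and 9.0 ppm azide. Both are within your 10 ppm limit.

With 1.0 g in 50 mL, 100 ng/mL corresponds to 5.0 μg per gram and 180 ng/mL to 9.0 μg per gram. The injection volume cancels because the standards are run the same way. Your limit corresponds to 200 ng/mL, so both readings lie within the curve.

Conductivity responds to any ion, so could the ordinary anions be adding to that peak? They would have to elute with azide or be abundant enough to tail into it. On AS18 with dilute hydroxide, chloride comes well before azide and sulfate well after. Nitrate is the nearest of the three, but at trace levels it should be resolved on this high-capacity column. Your standards in the blank lot also show you azide against the same sort of background, so I see no reason to discount either reading.

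Give each result as the triplicate mean with its spread. The first lot is at half the limit and the second is at 90% of it.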